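What does a filter remove besides noise? Modellers of genome folding often discard rare contacts between chromosomes. Yet these are so numerous that together they position the chromosomes, and a model without them can fold each one plausibly while putting it in the wrong place.

Geneticists studying heat-sensitive cells often keep only mutations that subtly alter essential proteins. But heat can make a dispensable protein necessary, so the culprit may be a discarded gene loss. Both filters describe the expected case, and so erase a different kind of real one.

Consider a worked case.

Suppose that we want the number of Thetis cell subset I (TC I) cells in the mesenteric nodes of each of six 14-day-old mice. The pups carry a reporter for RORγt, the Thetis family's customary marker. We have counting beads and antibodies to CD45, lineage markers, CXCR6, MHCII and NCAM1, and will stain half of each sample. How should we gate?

The tempting first move is to demand the customary marker, which would exclude whichever members show it least. Like the rare contacts, TC I are faint but real. Like the gene losses, they would be gone before anyone tested them, leaving a plausible but low count.

In these nodes, 40–50% of TC I lack reporter signal, and RORγt fate mapping misses most of those too. Therefore take live CD45+, lineage-negative, CXCR6−, MHCII-high cells and count every NCAM1+ event, whatever its reporter signal. Multiply by beads added over beads acquired, then divide by 0.5 for the fraction stained.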